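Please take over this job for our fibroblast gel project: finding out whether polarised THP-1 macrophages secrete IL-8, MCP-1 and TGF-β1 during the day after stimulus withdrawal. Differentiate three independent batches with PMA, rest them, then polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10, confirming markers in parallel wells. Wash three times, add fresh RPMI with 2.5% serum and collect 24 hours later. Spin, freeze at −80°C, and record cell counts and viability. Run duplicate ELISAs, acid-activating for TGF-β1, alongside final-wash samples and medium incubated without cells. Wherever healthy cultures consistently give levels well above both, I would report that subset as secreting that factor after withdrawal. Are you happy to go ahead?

A convincing ELISA signal could mislead us if the protein came from somewhere other than secretion during the collection day. Serum is the obvious source, because bovine latent TGF-β1 becomes detectable after acid activation and can contribute appreciably even at 2.5%. Our cell-free medium contains the same serum and goes through the same assay, so a level well above it accounts for that background. Likewise, the final wash measures soluble protein carried over from polarisation.

Neither control would reveal protein held on cells or plastic and released later. Both chemokines and latent TGF-β1 can bind surfaces or matrix, but after three washes, that reservoir seems unlikely to produce a large, consistent excess by itself. Dying cells could also release their contents, although we only interpret healthy cultures, and spinning before freezing keeps suspended cells from bursting into the sample.

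We should also consider that washing does not reset the cells. Some LPS may remain cell-associated, and PMA can leave IL-8 production elevated despite a rest. That would matter if we claimed that polarisation caused the secretion, or that it continued without any residual signalling. We are only asking whether cells prepared this way secrete each factor after the medium is replaced, and secretion driven by their earlier treatment still counts. An unpolarised control is therefore unnecessary for this question.

Finally, acid activation means that we measure total TGF-β1, including the latent form. This does not tell us how much would be active in a fibroblast gel, but the latent form is what cells normally secrete, so it suits the claim.

I am happy to go ahead as planned. Where healthy cultures consistently give levels well above both controls, I am fairly confident that the risk of falsely reporting secretion of IL-8, MCP-1 or total TGF-β1 during that day is small.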